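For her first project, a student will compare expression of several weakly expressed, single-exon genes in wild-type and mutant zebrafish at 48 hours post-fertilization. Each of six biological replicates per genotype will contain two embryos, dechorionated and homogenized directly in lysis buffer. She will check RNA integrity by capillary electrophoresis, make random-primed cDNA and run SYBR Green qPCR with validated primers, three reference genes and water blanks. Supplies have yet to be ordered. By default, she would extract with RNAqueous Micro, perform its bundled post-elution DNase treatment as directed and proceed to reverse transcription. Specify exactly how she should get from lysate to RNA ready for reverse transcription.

My main concern is genomic DNA. With single-exon targets it gives the same amplicon and melt curve as cDNA, and neither water blanks nor a good integrity trace would exclude it. Two embryos should provide enough RNA, and their little melanin is unlikely to matter after column purification and cDNA dilution.

Each diploid cell carries two copies of every target, while a weak transcript might average a tenth of a copy per cell. Even 99% DNA removal would then leave a background around a fifth of the true signal, compressing genotype differences in a way reference genes cannot correct.

The bundled DNase should handle a few hundred nanograms of DNA, provided it is double-stranded. But as I recall, RNAqueous Micro elutes with a nearly salt-free solution preheated to about 75 °C. AT-rich zebrafish DNA could melt under those conditions, and genomic strands would barely reanneal on cooling. DNase I cuts single strands much less efficiently, yet they amplify perfectly well. She could therefore follow the directions exactly and retain template. I can't say how much would melt in a rapidly cooling droplet, but with nothing ordered, avoiding that step costs little.

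I would have her order RNeasy Plus Micro and TURBO DNA-free instead. She should homogenize each pair in 350 µL RLT Plus with β-mercaptoethanol, clear the lysate and spin it through the gDNA Eliminator column. She then mixes the flow-through with one volume of 70% ethanol, binds it to the RNA column, washes with RW1, RPE and 80% ethanol, spins dry and elutes in 20 µL room-temperature water. Next she adds 2 µL TURBO buffer and 1 µL enzyme, incubates for 30 minutes at 37 °C, mixes with 2 µL inactivation reagent for five minutes, spins and recovers the supernatant without disturbing the pellet.

After the integrity check, she should reverse-transcribe equal amounts alongside a no-RT control for each sample, requiring it to trail each target by at least five cycles. That leaves little risk of mistaking DNA for expression.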